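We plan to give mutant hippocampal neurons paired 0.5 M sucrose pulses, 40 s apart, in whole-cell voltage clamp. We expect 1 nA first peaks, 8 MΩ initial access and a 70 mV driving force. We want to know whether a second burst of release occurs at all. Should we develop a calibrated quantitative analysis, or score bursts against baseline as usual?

A stimulus that degrades its own readout can make a response seem smaller than it is. Sucrose can do so by roughly doubling access resistance before the second pulse, which understates the fraction of the pool refilled. That may well happen in your cells.

To mislead you, though, it would have to erase a burst or create one, because you are asking only about presence. Going from 8 to 16 MΩ would trim a fully recovered peak by about a tenth, and a small response by proportionally less. A clear burst will remain clear. Score bursts against baseline as usual, and report how many cells respond again.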